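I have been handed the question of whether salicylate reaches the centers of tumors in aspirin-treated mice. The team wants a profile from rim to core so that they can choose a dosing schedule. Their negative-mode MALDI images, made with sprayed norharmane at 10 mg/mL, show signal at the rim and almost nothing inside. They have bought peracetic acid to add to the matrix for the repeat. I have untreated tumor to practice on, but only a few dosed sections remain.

An empty core could just mean poor sensitivity, so I must get the additive right first. Its benefit sits tightly around 5 mM: 1 mM achieves little, while 10 mM suppresses salicylate. Fourfold dilutions could miss it entirely. Using triplicate standard droplets on untreated tumor, I will compare raw intensities at 2, 3.5, 5 and 7 mM against plain norharmane, since the optimum is only loosely established. I will also check the crystals microscopically, as signal follows their fineness and evenness. The dosed sections can wait until one coating passes both checks.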